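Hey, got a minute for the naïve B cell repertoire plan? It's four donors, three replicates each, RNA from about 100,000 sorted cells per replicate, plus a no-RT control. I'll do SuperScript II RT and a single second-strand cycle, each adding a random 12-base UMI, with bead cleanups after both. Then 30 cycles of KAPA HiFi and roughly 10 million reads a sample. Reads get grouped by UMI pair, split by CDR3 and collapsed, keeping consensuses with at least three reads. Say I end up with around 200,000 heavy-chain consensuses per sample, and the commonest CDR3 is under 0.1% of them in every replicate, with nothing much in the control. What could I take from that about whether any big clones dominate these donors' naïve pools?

You could conclude that no big clone dominates the sampled naïve pool in any of the four donors. Your 0.1% ceiling is 200 consensuses, or roughly 100 cells' worth, since naïve cells have fairly similar immunoglobulin transcript levels. A clone making up 1% would give around 2,000 consensuses, which you wouldn't miss by chance in three replicates. You also have up to about 50 reads per consensus, comfortably above your cutoff, and the quiet control argues against meaningful DNA contamination.

I did wonder whether molecules sharing tags could merge and make a big clone look small, but two 12-base UMIs give about 3 × 10^14 combinations. Among 200,000 molecules, the chance of even one matching pair is roughly one in 10,000. Uneven base composition wouldn't raise that enough to matter, and splitting by CDR3 separates unrelated antibodies anyway.

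Small expansions below that ceiling could still exist, but this is the highly polyclonal picture you'd expect from naïve B cells.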